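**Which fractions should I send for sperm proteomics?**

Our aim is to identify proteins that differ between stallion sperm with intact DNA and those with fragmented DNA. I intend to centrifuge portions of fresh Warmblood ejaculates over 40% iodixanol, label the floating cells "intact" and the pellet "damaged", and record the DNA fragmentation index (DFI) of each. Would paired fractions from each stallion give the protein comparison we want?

Pairing is sensible, but those fractions would not match their labels. Nearly all the sperm stay above 40% iodixanol, including dead and fragmented ones. You would be comparing something very like the original population with the few percent that slip through.

Make the split at 30%, since good sperm are mostly lighter than that and damaged sperm mostly heavier. Extend gel-free semen with an equal volume of warm extender, then mix the result equally with 60% stock. Sandwich 2 ml between 2 ml of 40% below and 2 ml of 20% above, and give it 20 minutes at 1,000 × g at room temperature. Discard the surface band.

The 20%/30% interface should contain a little more than half the sperm, with about a third of the starting DFI. Allow extra tubes for highly fragmented ejaculates, which yield only about a fifth there. The lower band contains dead cells as well as fragmented ones, so protein differences cannot be attributed to fragmentation alone.

Send the 20%/30% and 30%/40% bands as your pairs, described as enriched for good and damaged sperm respectively.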